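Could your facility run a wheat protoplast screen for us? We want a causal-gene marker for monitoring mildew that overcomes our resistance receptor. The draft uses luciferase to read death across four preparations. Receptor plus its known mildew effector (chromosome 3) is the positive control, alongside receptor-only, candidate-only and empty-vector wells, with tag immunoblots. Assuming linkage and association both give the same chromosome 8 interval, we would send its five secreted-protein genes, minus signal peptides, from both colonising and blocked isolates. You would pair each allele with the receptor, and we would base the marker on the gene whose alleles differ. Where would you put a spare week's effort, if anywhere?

The receptor's known effector is encoded on chromosome 3, yet the difference between colonising and blocked isolates would map to chromosome 8. Agreement between linkage and association would make a spurious interval unlikely, so more mapping is a poor use of the week. Four preparations, the positive control, the single-construct wells and the immunoblots already address variability, receptor function, toxicity and failed expression. Removing signal peptides is appropriate for proteins expected to act inside the host cell.

Pairing a candidate with a receptor is designed to find a recognised effector. It works when the pathogen escapes by altering or losing that effector, so that one allele triggers death and the other does not. Here you already have a recognised effector, and the trait maps somewhere else. Chromosome 8 could encode a second one, which the draft would detect. It could also encode a suppressor that lets colonising isolates mask recognition of the chromosome 3 protein. In that case, neither allele need cause death with the receptor, because those wells contain no trigger and hence no response to suppress. All ten constructs could look negative while every control behaved perfectly, and you would discard the causal gene.

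The same constructs can test this possibility. Each allele would be expressed with both the receptor and the known effector, and compared with that pair plus filler vector at equal total DNA. The effector dose should give clear but submaximal death, so that partial protection is visible. A suppressor should restore luciferase more strongly as the colonising allele, without eliminating expression of the other components. If both alleles suppress equally, the natural difference may lie in expression, which a common promoter would hide, and a coding variant would not yet be justified as a causal marker.

I would spend the spare week adding those three-component wells alongside the planned pairs. Base the marker on a gene whose blocked-isolate allele specifically triggers death or whose colonising-isolate allele specifically suppresses it.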